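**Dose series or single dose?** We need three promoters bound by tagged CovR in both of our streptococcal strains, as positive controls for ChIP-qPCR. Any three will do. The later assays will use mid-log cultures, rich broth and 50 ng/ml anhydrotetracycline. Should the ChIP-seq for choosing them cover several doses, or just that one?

**Best answer:** You're intersecting lists from cells that may hold the same protein in different states, which can make shared sites drop out. CovR phosphorylation can differ about fivefold between strains and mask sites in either. The evidence across labs is uneven, so anyone claiming strain-specific binding should check for it.

To mislead you, though, an absent peak has to enter your conclusion. You will use only peaks that are present in both strains, under exactly the conditions of your later assays. Overlooking other promoters cannot invalidate those three.

Use just 50 ng/ml. Run replicates with untagged and uninduced controls, pick three strong, reproducible promoter peaks common to both strains, and design primers against sequence identical in the two.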